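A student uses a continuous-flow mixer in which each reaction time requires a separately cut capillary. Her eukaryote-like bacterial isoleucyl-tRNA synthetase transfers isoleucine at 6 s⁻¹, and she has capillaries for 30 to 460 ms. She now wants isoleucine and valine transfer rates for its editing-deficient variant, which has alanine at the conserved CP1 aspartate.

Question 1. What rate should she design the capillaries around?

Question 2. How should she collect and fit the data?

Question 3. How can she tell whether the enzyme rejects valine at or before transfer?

Answer 1. Lower the expected rate to one third of wild type, or 2 s⁻¹, before cutting anything. It is natural to expect a remote editing-site change to leave synthesis alone, but this one can slow it severalfold. The *E. coli* enzyme keeps its transfer rate, yet it is a poor guide to other orthologues. At 2 s⁻¹, her longest capillary would stop the reaction only about 60% complete. Slower transfer is established for just one orthologue, so the factor is a guess to test and must never be used to correct a measured rate.

Answer 2. She should first cut two lines, for 0.35 s and 4.6 s, which are three and forty wild-type half-lives. She preforms the enzyme-bound adenylate, mixes it with limiting labelled tRNA, and collects each outflow in quench solution. After subtracting background, she divides early product by late product to get f. Unchanged transfer predicts about 0.88, and threefold slowing predicts 0.5.

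She then calculates k = −ln(1 − f)/0.35 s and cuts lines for 0.25, 0.5, 1, 2 and 4 half-lives, where one half-life is 0.693/k. For 2 s⁻¹, these are about 90, 170, 350, 690 and 1,400 ms. She fits y = y₀ + A(1 − exp(−kt)), verifies that the curve levels off, and doubles the enzyme. An unchanged k excludes rate-limiting binding. A steady-state assay cannot replace this work, because product release may limit turnover.

Answer 3. For selection at transfer, she compares valine with isoleucine in the variant, so that both rates include the mutation's effect. For earlier rejection, she measures the variant's steady-state AMP and Val-tRNA formation in parallel. A rate ratio near one means no detectable pre-transfer editing. Otherwise, the editing rate is k(AMP) − k(Val-tRNA), and omitting tRNA tests whether it depends on tRNA.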